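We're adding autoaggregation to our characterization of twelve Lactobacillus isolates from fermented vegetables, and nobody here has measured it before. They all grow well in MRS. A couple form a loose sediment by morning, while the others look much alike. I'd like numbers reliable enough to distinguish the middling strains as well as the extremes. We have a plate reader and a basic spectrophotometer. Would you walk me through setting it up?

Use a settling time course in tubes, read on the spectrophotometer, since a plate reader looks vertically through the sediment as well as the suspension.

Grow each isolate in MRS for a consistent 18 hours at its usual temperature. Spin at 5,000 × g for 10 minutes, wash twice in PBS at pH 7.2, and resuspend to OD600 0.6. Washing removes the differences in culture acidity, which affect clumping. Vortex for 10 seconds, record the starting OD, and dispense 4 ml into identical tubes, in duplicate for each time point.

Stand them at a steady room temperature, away from vibration. At 2, 5 and 24 hours, gently take 1 ml from just below the surface without moving the tube. Percent autoaggregation is 100 × (1 − final OD / starting OD).

Pilot one sedimenting isolate and two ordinary ones, and choose the time that separates them best, as even nonaggregating cells sink by 24 hours. Then test all twelve on three separate days, comparing them by ANOVA with day as a block. If cuvettes become tedious, transfer 200 µl top samples to the plate reader, with starting samples read the same way.

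Check the sediments under a microscope, because long chains also settle quickly. If your two sedimenters stop clumping after washing, retest them in their own filtered spent medium.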